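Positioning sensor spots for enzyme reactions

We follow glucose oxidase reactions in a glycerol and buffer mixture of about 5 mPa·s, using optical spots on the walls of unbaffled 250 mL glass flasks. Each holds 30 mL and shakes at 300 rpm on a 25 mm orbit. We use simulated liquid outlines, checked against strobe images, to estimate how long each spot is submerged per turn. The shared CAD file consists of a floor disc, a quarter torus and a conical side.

The quarter torus finishes upright while the conical side leans inward, so the file contains an edge absent from the glass.

1. Remove that edge first. Obtain the maximum internal radius R, corner radius r and side angle α from vertical. Lengthen the arc to 90° + α so that it meets the side at height r(1 + sin α) and radius R − r(1 − cos α). The wall moves less than a millimetre, but with watery liquids the edge can pull crest and tail down by as much as 15 mm, making a covered spot appear exposed.
2. Recompute with the same contact angle and surface tension, because modest changes to either do little.
3. Trace the 0.5 liquid fraction at offsets of about 0.05 to 1 mm from the glass, moving inward until the outline settles. Viscous film gives an almost constant height that could be mistaken for immersion.
4. Compare with the strobe images before placing spots. A sagging tail with a shoulder level with the join suggests that an edge remains.
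5. Overlay the old and new outlines once, because the size of the error is not established for this mixture.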